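Can more data rescue a missing signal? Consider mosquito cells screened for viruses by sequencing the small RNAs their defenses make. Some infected stocks yield essentially none from the virus, probably because those defenses leave it unprocessed. Deeper sequencing cannot find molecules that were never made, although PCR finds the infection. Sampling harder doesn't supply a missing biological step.

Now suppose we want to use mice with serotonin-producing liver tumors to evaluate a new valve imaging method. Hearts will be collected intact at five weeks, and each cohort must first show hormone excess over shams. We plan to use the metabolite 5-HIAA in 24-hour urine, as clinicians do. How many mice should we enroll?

Before calculating, see that our signal also has to be manufactured by the host. Serotonin stands where the virus stood, monoamine oxidase does the processing, and 5-HIAA is the small RNA. These mice can remodel their right heart valves with little change in 5-HIAA, perhaps because glucuronidation removes the surplus. Unlike the missing RNAs, a modest rise may exist, but we could spend many animals chasing it and still reject good cohorts.

So base the numbers on serotonin itself, measured in the final 24-hour urine and expressed as ln(serotonin/creatinine). Start with about ten mice per group to retain seven after deaths, failed collections and imaging artifacts. The evidence is thin and other laboratories' findings vary, so assay both compounds in that first cohort. Check that the serotonin ratio separates the groups, and use its difference and spread to size the remaining cohorts.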